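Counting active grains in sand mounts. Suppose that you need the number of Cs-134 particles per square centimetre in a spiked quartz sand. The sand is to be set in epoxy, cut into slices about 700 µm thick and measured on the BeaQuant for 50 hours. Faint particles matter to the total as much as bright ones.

Most people would count everything above background, but surface air pockets in thick epoxy also give weak hotspots.

1. Polish to below roughly 100 µm, because this removes nearly all pocket signals.
2. Plot each spot's share of its counts in 25 two-hour bins. On average, pockets climb for 4–10 hours and plateau, dust fades, and particles hold steady.
3. Compare doubtful spots with confirmed particles (including faint ones), isolated pockets and intact blank resin from that run, since timing is unproven for single spots.
4. Exclude rising spots as probable artifacts only if the pockets rise while the particles and blank stay flat.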